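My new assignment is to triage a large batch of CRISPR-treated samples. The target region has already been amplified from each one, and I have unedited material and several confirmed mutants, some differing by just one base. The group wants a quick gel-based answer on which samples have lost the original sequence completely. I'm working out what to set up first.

Most people would put a wild-type primer over the cut and use standard mix. Yet 1.5 mM MgCl₂ can let slightly altered alleles amplify, hiding complete mutants. I'll therefore vary both annealing temperature and magnesium on my confirmed samples. Extra heat can work for 16–30 cycles, though findings across labs are inconsistent and need checking here. With dNTPs unchanged, I'll lower magnesium until wild type disappears, then edge upward until it reliably returns without mutant bands. Around 0.8–1.0 mM, discrimination can survive 40–45 cycles and expose roughly 1% wild type. Blank samples get sequenced.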